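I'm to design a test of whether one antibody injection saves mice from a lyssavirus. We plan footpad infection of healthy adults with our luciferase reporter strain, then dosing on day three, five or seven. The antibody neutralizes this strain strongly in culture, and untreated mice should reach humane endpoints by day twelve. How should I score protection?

The obvious worry is a mismatch between antibody and virus, but it neutralizes this very strain. What holds my attention is that we treat once, against something that multiplies. A restraint that fades can leave survivors to grow back, and until they do, suppression looks just like cure.

Here the antibody will decay while virus may keep replicating in the foot, behind a clear brain scan. If I count healthy mice when the controls are gone, I could score postponed deaths as lives saved.

One dose may only delay disease, even with an intact immune system. Virus can rebound two to three weeks after dosing, and deaths can come more than two months after infection. Labs' results are mixed, so I need to see whether ours relapse. I'll define protection as survival to four months, imaging foot, spine and brain throughout and treating rising brain signal as a warning. Apparent cures get quantitative RT-PCR, since imaging misses low burdens. I expect day three to protect best, but there is thin evidence that the earliest dose can do worse, so I'll keep a separate long-term survival curve for each dosing day.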